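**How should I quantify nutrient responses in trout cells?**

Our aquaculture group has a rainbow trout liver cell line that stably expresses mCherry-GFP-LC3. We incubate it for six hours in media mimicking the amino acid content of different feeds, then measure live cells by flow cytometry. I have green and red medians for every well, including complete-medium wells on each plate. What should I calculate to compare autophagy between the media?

**Best answer:** Score green loss and red loss separately, correcting both against identically treated trout cells expressing mCherry-GFP without LC3. Lysosomes quench GFP but also destroy mCherry, sometimes nearly as quickly, so a green/red ratio can stay flat despite active autophagy.

Divide each median by its line's complete-medium value to get F. For each colour, calculate 1 − F(LC3 line)/F(control line). Green gives autolysosome formation, and red gives degradation.

Findings vary among labs, and trout cells may behave differently. Run a starvation time course first, checking that both signals drop and that bafilomycin A1 largely prevents this.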